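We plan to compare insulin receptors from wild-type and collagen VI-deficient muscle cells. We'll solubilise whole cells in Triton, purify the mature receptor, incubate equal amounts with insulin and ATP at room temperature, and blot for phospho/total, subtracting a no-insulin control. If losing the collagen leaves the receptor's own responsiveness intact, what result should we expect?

You are drawing receptors from several compartments into one ratio, and that can disguise a change when only some of them are able to respond. In intact cells, ligand reaches just the surface. Losing a matrix protein can then alter the exposed fraction at constant total, so that fewer receptors, each more strongly activated, pass for normal.

But this requires a membrane between the ligand and part of the receptor population. You dissolve the membranes before adding insulin. Receptors from endosomes and from the surface are equally exposed in your tube, and no sheltered pool pads the denominator.

On your supposition, expect insulin to raise phospho/total by about the same amount in both preparations. Go ahead with the ordinary ratio, subtract the no-insulin value, and compare genotypes across independent preparations as a measure of the isolated receptor's responsiveness.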